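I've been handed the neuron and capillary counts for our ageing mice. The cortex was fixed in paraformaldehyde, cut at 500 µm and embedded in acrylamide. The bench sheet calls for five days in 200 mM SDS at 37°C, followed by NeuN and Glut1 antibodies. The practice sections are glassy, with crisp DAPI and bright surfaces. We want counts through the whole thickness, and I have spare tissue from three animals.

Those five days worry me. Under these conditions, labeling is best after one to two days and reaches less deeply by three, probably because SDS damages epitopes. Transparency, DAPI and surface staining can all look fine meanwhile, so I could mistake unlabeled neurons for missing ones.

I'll pencil in 48 hours. The evidence covers few antibodies and other labs report mixed results, so I need my own check.

I'll clear spares from each animal for one, two or three days, changing nothing else. After washing, I'll stain for just 18–24 hours to expose penetration differences, then image the full thickness at identical settings. In each plane, I'll segment the labeling and subtract mean intensity outside the mask from mean intensity inside. For each antibody, I want the depth where that signal drops to half its maximum.

I must compare brightness too, since fewer surviving epitopes consume less antibody and can mimic better penetration. I'll take the duration that suits both markers, then confirm that a three-day stain labels the center before counting anything.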